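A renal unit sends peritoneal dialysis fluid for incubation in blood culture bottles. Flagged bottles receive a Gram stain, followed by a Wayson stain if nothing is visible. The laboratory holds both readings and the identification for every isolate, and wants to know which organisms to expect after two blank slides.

Suppose a group supplies fraction p of isolates. Gram misses fraction a of these, and Wayson misses fraction b of that remainder. The fraction left unseen is therefore p × a × b. Divide by the sum across groups to obtain that group's share.

Shares match ordinary prevalence only if a × b is equal for every group. In blood, yeasts can escape so much more often than staphylococci that they lead despite being uncommon. Dialysis fluid may differ, so estimate a and b for each group from the original readings.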